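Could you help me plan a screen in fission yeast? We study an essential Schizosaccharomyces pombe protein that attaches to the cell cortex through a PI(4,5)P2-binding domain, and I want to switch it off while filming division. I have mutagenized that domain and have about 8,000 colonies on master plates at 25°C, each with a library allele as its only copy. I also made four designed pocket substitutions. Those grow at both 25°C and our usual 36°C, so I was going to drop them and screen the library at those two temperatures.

Put an intermediate temperature into the library screen itself, and hold on to the four designed mutants. In budding yeast, mutations near a lipid pocket can prevent growth at 35°C while allowing it at 37°C, perhaps because heat increases PI(4,5)P2. The evidence covers only a few related alleles and may not extend to your organism, but an extra replica lets you check.

1. Copy every master to 25°C, 34°C, and 36°C. The choice of 34°C is a starting guess, just below your usual maximum. Keep both warm plates, since you do not know which will be stricter. This step matters most, because later tests cannot find alleles you never picked.

2. Score when wild type has grown clearly, usually after two or three days. Collect colonies that grow at 25°C and fail on either warm replica, even if they look healthy at 36°C.

3. Spot dilutions of these candidates and all four designed mutants beside wild type at 25, 30, 32, 34, and 36°C. Measure the temperature on each incubator shelf, and repeat any reversal from fresh cultures.

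4. Record growth at every temperature. For now, describe the designed mutants as growing at 25°C and 36°C, with the interval untested and their temperature sensitivity unresolved.

5. Film each allele at the temperature where it grows worst, verified at the sample. Once you know its profile, that single restrictive temperature is enough.

6. Repeat the profile after adding a fluorescent tag, truncating the protein, or moving the allele between plasmid and chromosome. Construct and dosage may both shift the outcome.

7. If an allele recovers with heat, try raising PI(4,5)P2 by overexpressing Its3, the fission yeast counterpart of the kinase Mss4. Compare it with empty vector at the failing temperature. Rescue would support lipid compensation without proving it, and the allele is usable for filming either way.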